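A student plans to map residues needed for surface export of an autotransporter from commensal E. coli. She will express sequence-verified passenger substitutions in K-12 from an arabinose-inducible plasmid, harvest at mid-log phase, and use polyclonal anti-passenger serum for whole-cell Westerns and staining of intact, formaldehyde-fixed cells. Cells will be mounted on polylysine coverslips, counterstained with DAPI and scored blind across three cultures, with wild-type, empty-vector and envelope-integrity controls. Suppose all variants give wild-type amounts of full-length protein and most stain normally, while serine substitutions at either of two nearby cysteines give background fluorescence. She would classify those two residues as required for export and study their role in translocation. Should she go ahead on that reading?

Tracing the passenger outward, I see it enter the periplasm, where DsbA probably joins two nearby cysteines into a small loop. It then crosses the outer membrane and folds at the surface. Matching phenotypes from either substitution fit the loss of one disulfide, but they do not tell me which step needs it. Translocation generally favors a flexible chain, so removing a loop is not an obvious way to block it.

Poor expression is unlikely, given the normal Westerns. Wholesale shedding is also unlikely, because full-length protein remains with the cells. The controls cover nonspecific staining and leaky envelopes. However, a passenger stranded unfolded in the periplasm would face proteases such as DegP, so normal abundance makes me slightly doubt a complete export block.

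Suppose instead that the mutant reaches the surface on time. Without its disulfide, it may settle into a different shape, which formaldehyde then crosslinks before any antibody arrives. Polyclonal serum usually tolerates a single substitution, and that counts in the student's favor. Yet losing a disulfide can alter a whole domain, and staining may depend on a few dominant, folded epitopes. The Western cannot exclude this, because it presents denatured protein and may rely on different antibodies within the serum. An exported but poorly recognized passenger could therefore give both observations.

I would hold off on calling these residues required for export. A real block is possible, but I am fairly sure these data cannot distinguish it from lost recognition. I would add one test, treating live, unfixed wild-type and mutant cells with proteinase K and blotting for the passenger, with a periplasmic marker and a lysed sample to validate protection and digestion. If the mutant passenger disappears while the marker survives, it probably reached the surface. If it is protected until lysis, she has good grounds to study translocation.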